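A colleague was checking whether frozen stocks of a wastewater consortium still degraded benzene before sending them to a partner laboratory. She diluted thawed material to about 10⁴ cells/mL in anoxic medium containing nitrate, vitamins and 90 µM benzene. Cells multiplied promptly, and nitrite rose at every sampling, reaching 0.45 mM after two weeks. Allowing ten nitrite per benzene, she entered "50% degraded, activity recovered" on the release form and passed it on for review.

This form could certify stocks that have degraded no benzene at all. In a heavily diluted consortium, members that cannot attack benzene may grow first and produce several tenths of a millimolar nitrite, apparently from additives such as vitamins. Benzene consumption tends to begin later, as nitrite accumulation slows. The entry should read, "Nitrate reduction recovered; probably little or no benzene consumed so far."

Release should wait for the following work.

1. Follow benzene by gas chromatography in many replicates. Include uninoculated bottles to reveal physical losses, benzene-free bottles to reveal background nitrate reduction, and vitamin-free bottles to test the additives. Allow several weeks, since some replicates may finish before others start.

2. Measure nitrate and nitrite in those same bottles. Plot nitrite against nitrate consumed and find where it falls below the one-for-one line. Plot benzene against nitrite to confirm that loss starts there.

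3. Sort the bottles by how much benzene has gone, regardless of time since thawing.

4. Estimate the abundance of candidate degraders by multiplying their copy-number-corrected 16S fractions by total cell counts. Total growth only shows that something survived freezing.

5. Assuming denitrification, calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Compare the excess over benzene-free bottles with 30 electrons per benzene lost, allowing for biomass.

She should not simply subtract a blank and divide again. Once degradation starts, nitrite can accumulate far below its theoretical yield, making that estimate several times too low.

The evidence for this sequence is narrow, and the vitamins are implicated only by timing. Her controls will show how large the early phase is in this consortium. The stocks can be described as active once benzene measurably falls relative to the uninoculated bottles.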